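Anyone imaging lamins, the proteins that mesh together beneath the nuclear membrane, would take a mutant at the nuclear rim to be properly assembled. Today's reading says otherwise: a lipid anchor can hold it there despite poor assembly. One support can hide the failure of another.

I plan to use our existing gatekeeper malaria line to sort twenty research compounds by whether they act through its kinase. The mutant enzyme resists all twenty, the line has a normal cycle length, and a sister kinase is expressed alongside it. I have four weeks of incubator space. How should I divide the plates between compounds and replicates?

My sorting would rest on growth alone, and an outcome with two supports can survive damage to either. Growth is my nuclear rim, and the sister kinase may be my anchor. A gatekeeper enzyme can be half as active without slowing growth, probably because another kinase takes more of the load. Compounds that hit both could then show no resistance, or extra potency, and I would wrongly discard them. Replication won't remove that bias.

I'll spend the first week comparing substrate phosphorylation per amount of enzyme. Every run then gets space for a selective sister-kinase inhibitor, a target inhibitor that spares the sister and that the mutant resists, and an unrelated drug. Hypersensitivity to only the first would support compensation. I'll repeat runs enough to resolve 1.5-fold shifts, even if that means testing fewer compounds.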